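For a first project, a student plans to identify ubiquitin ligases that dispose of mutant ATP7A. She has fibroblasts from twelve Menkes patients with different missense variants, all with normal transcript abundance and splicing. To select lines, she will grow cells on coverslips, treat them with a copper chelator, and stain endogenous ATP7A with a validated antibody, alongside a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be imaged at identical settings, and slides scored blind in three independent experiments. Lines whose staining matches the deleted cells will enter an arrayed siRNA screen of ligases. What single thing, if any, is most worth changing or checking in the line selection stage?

The screen needs lines in which ATP7A is made and then destroyed, so I need to know whether staining like the deleted cells means that the protein is gone. Normal transcript abundance and splicing dispose of the main RNA explanations. Matched settings, blinding and three experiments take care of most scoring artefacts. A substitution could damage the antibody epitope, but that would affect only variants in the recognised region and is unlikely to be a general problem.

What makes endogenous ATP7A visible in a healthy fibroblast is its concentration in the trans-Golgi network. It is not an abundant protein, and the antibody has presumably been validated on that compact signal. Menkes cells accumulate copper, which could send a trafficking-competent mutant out to vesicles and the plasma membrane, but the chelator should largely reverse that.

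Chelation will not, however, bring back a misfolded protein held in the endoplasmic reticulum, or a variant that stays in the periphery regardless of copper. Both are realistic outcomes of missense changes. The same amount of protein spread across a large, flat fibroblast could be many times dimmer per pixel and sink into the background seen in deleted cells. The Golgi marker would show me where the signal is missing, but not whether it has been destroyed or dispersed. Neither control line tests that distinction, and repetition would simply reproduce the error.

This matters because a stable but mislocalised variant could pass selection and consume a whole screen with little degradation to block. Retention and degradation often go together, so some selected lines would probably be suitable, but the images cannot reliably tell me which.

The main risk is therefore mistaking dispersed ATP7A for absent ATP7A. I would immunoblot whole-cell lysates of the candidate lines alongside healthy and deleted cells, and advance only those with clearly reduced total protein.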